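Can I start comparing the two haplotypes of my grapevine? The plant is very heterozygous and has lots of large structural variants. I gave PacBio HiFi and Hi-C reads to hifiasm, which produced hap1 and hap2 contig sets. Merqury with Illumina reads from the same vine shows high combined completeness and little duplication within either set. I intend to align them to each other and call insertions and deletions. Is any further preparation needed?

Go ahead and align hap1 to hap2 as planned. Extra preparation matters when FALCON-Phase places haplotigs on primary contigs, because it keeps only their aligned spans and can discard haplotype-specific ends. There, you would make placement preserve whole haplotigs and compare the unzip-style output. Your contigs came from hifiasm, which phases directly in the assembly graph, so that trimming step never happened and there is nothing to edit. Your k-mer results also support completeness. Call variants normally, and confirm important deletions with read depth and reads crossing the breakpoints.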